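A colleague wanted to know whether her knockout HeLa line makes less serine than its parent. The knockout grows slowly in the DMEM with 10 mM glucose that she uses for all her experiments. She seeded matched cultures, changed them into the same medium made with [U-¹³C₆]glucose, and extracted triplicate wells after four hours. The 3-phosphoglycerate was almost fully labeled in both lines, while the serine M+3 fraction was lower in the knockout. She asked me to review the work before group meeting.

Most people would first label the sugar the cells already grow on, and here that is right. That choice disappoints when a defect needs galactose medium, because galactose enters glycolysis slowly and glutamine barely labels 3-phosphoglycerate. One then spikes labeled glucose into the existing medium for just 10–30 minutes. Her defect appears in glucose, however, so hours of labeling cannot remove the condition that causes it. With the precursor equally well labeled, she should compare the serine fractions as planned, after natural-abundance correction, and report a lower contribution from new synthesis in the knockout.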